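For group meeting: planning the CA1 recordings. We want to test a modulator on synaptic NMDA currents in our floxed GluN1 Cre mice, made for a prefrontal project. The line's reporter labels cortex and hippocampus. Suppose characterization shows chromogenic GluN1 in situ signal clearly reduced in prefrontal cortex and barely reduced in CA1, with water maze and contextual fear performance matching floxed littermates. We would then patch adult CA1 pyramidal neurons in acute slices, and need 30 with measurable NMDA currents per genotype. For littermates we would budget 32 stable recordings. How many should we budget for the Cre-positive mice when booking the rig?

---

The tempting answer is 32, since CA1 looks spared and behaviour is normal. But your yield depends on the fraction of individual cells that retain NMDA receptors, and I doubt either observation measures that.

Chromogenic development is an enzymatic reaction that can saturate, and CA1 somata are packed tightly. Strongly expressing cells can deposit enough product to hide negative neighbours, so mosaic deletion could look nearly normal there while being obvious in the more loosely packed cortex. Likewise, the remaining intact neurons could support water maze and contextual fear learning. A patch pipette gets no such help from neighbouring cells.

Could the reporter be overstating deletion? Certainly, because reporters often recombine more readily than a target allele. Still, it shows that Cre has been active in the hippocampus, and recombination is irreversible and can accumulate with age. Residual protein is unlikely to rescue cells that lost the gene weeks earlier. I therefore see a substantial risk that some healthy adult CA1 neurons will have normal AMPA responses and no measurable NMDA current.

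The fraction cannot be calculated from these data. At your littermate success rate, losing a quarter of the cells would require about 43 recordings, and losing half would require 64.

I would book about 64 stable recordings for the Cre-positive mice, treating that as a planning allowance rather than a prediction. Measure AMPA and NMDA responses in the first dozen or so cells, across several mice of the intended age, so that you can distinguish deletion from failed stimulation and release any unneeded rig time.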